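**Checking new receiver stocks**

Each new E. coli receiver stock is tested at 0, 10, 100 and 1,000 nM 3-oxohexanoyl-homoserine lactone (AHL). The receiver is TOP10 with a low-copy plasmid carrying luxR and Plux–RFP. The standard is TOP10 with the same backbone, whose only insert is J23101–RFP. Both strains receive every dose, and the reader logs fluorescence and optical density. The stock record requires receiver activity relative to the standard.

Dosing a J23101 standard causes trouble when it also contains LuxR, because LuxR and AHL together can repress that promoter. Our standard has no luxR, and AHL alone does not cause this repression. Treat both strains alike and normalize as usual.

1. Confirm that the reporters share their ribosome binding site and promoter–reporter junction, so that the ratio reflects promoter activity.
2. Grow both strains on one plate with equal solvent concentrations, so that handling and instrument settings match.
3. Subtract background from fluorescence F and optical density OD, because signal from the medium and autofluorescence would bias the result.
4. Average S = (dF/dt)/OD over exponential growth, since this estimates reporter production per unit of biomass.
5. Divide the receiver's S at each dose by the standard's mean S to obtain Relative Promoter Units. The dosed standard wells are valid here, and one pooled denominator reduces noise.
6. Record that the standard received AHL and lacked LuxR. This tells readers that cassette burden was unmatched, which usually matters little with a low-copy reporter.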